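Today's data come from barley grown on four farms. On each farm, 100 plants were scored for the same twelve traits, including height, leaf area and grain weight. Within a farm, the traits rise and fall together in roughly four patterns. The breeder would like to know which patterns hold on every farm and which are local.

You might run four PCAs and demand a loading congruence of .95. But each PCA absorbs its own noise, so identical components often fail, even after rotation to maximal congruence. A .89 is weak evidence against sharing. Instead, standardize within farms and fit them jointly as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with scores Fᵢ, common loadings C and local loadings Bᵢ. Move components into C one at a time, refitting, until explained variance drops sharply. Those constrained cheaply are your shared patterns. With so few groups this is untested, so try simulated data first.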